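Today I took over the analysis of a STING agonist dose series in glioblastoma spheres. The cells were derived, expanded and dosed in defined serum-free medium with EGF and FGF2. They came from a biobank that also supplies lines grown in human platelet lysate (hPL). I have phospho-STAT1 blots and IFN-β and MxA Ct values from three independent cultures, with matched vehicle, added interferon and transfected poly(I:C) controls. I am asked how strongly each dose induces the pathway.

I should calculate induction against the matched vehicle and keep the cells in their present medium. I would hesitate if they had grown in hPL, since that supplement can activate interferon signalling and leave vehicle wells already stimulated. In that case I would adapt some to fetal bovine serum and compare baselines. These spheres have been in defined medium from derivation onward, so that source of stimulation is absent. Moving them into serum would cost weeks and could change their differentiation state.

For each culture, I will subtract the reference gene Ct from the target Ct to get ΔCt. Subtracting that culture's vehicle ΔCt gives ΔΔCt, and fold induction is 2^(−ΔΔCt). I will do the statistics on the ΔΔCt values and plot all three cultures at each dose.

On the blots, I will read phospho-STAT1 against total STAT1 and the loading control. As always, I will confirm that interferon raised phospho-STAT1 and MxA and that poly(I:C) induced IFN-β. Then I can report the dose response.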